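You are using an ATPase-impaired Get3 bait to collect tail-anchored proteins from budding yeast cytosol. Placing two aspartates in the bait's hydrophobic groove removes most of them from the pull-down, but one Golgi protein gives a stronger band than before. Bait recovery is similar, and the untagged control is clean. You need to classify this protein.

The aspartates may have changed the groove's preferences, so do not discard the protein yet. Look for a central transmembrane histidine, which flags retention by the corresponding human TRC40 mutant. Backup targeting routes are no guide.

Repeat with lysines at the same positions, and compare client-to-bait ratios with the original trap. Loss with lysines suggests charge-sensitive groove binding. Persistence with both mutants suggests another mode, possibly chaperoning.

The charge explanation is tentative and comes from a few human golgins, so test it in yeast by replacing any such histidine.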